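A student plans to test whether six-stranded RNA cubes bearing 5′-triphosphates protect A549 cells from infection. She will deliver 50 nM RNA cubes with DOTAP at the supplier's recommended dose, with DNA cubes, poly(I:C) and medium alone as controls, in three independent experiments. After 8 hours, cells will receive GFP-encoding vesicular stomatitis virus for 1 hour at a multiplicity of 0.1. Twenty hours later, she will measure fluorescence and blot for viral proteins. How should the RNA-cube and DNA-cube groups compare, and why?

I'll begin with what an A549 cell can sense. It has a working RIG-I pathway, which recognizes 5′-triphosphates on base-paired RNA and signals through MAVS to induce type I and III interferons. Each RNA cube offers up to six triphosphates on a largely duplex structure. They may be less accessible than on a blunt duplex, but 50 nM is a substantial dose for a RIG-I ligand. Vesicular stomatitis virus is very sensitive to interferon, and eight hours allows antiviral genes to switch on.

I do wonder whether DOTAP will leave too much RNA trapped in endosomes. To erase protection, though, cytosolic delivery would have to fail almost completely, because even a minority of responding cells can protect their neighbors. At a multiplicity of 0.1, only about a tenth of cells are infected initially, so much of the final signal depends on spread, which interferon blocks well. Poly(I:C), provided it is also delivered with DOTAP, checks that this route works.

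Could the DNA cubes protect too, through DNA sensing or an effect of the lipid itself? They lack the triphosphorylated RNA that RIG-I recognizes, their short duplex edges are poor cGAS ligands, and A549 cells have weak STING signaling. Lipid toxicity would have to damage much of the monolayer to mimic strong protection, which is unlikely at the recommended dose. Both cube groups also receive the same carrier, so the lipid alone would not explain a gap between them.

I therefore expect the RNA-cube group to show much less GFP fluorescence and much weaker viral protein bands, approaching the protection given by transfected poly(I:C). The DNA-cube group should be heavily infected and look close to medium alone. The likeliest reason is that the triphosphorylated RNA activates RIG-I and establishes an interferon-driven antiviral state before the virus arrives, while the same shape in DNA does not.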